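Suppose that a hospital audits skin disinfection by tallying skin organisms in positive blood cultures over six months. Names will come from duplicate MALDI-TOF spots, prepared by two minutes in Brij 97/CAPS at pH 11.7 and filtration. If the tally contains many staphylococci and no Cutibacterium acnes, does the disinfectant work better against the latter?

The tally counts only what withstands preparation. Wherever a sample is partly dissolved, susceptible components can disappear and seem never to have been there. Detergent used to admit antibodies into Toxoplasma cysts, for example, can wash a protein off their edges. Here, the disinfectant could receive credit for the buffer's work.

The conclusion is therefore unsafe. Despite its thick wall, C. acnes can go wholly unidentified by this method, and Neisseria meningitidis often does, reportedly because lysed cells are lost in filtering. As reports conflict, check each audited species in seeded bottles containing blood, whatever its wall type. Build the tally from subcultures of untreated broth, including anaerobic plates, and count the bottles that gave no direct identification.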